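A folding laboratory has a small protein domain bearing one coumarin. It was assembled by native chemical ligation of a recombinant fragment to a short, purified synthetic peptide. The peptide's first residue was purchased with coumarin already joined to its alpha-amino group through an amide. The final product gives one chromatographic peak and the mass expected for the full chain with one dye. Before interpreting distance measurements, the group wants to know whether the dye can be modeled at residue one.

The coumarin was bonded to residue one before the protein existed, and that settles its position. The reason follows from how a mass peak arises.

Let T be the amount of protein with one label at the terminus, and E the amount with one label elsewhere. Positional isomers weigh the same, so the one-label signal is proportional to T + E. The correctly placed share is T / (T + E), which mass alone cannot supply.

When a whole protein is exposed to a labeling reagent, competing attachment and detachment reactions set both amounts. Even a 2-pyridinecarboxaldehyde may contribute to E, including on a protein without lysines. Because the rates depend on both partners, that route calls for trying several reagents on each protein and mapping doubtful products.

This domain never encountered a reactive dye. Ligation joins the backbones and leaves the stable coumarin amide in place, so E is zero and the share is T / T = 1. The usual purity and mass checks suffice. The group should model the dye at residue one and analyze its distances.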